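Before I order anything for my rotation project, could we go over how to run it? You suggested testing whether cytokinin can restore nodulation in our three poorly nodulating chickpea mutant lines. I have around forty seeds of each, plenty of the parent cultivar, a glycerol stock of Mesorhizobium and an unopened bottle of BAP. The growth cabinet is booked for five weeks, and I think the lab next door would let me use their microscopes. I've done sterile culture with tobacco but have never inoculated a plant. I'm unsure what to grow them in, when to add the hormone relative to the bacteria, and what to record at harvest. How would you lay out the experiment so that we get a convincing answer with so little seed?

Find the dose on the parent first, because excess BAP inhibits nodulation.

1. Before your cabinet slot, try 0, 0.01, 0.1 and 1 µM for three weeks. Without time, use 0.01 and 0.1.
2. Give each genotype solvent or one of two non-stunting doses, with eight plants each. Add four uninoculated plants with BAP to reveal pseudonodules, and four without.
3. Sow bleached, pregerminated seed in sterile vermiculite with nitrogen-free feed, randomised on separate saucers.
4. Streak the Mesorhizobium ten days ahead. Inoculate at planting with 1 ml of yeast mannitol culture diluted to OD600 0.1, then drench with BAP that day and twice weekly.
5. After four weeks, count all nodules blind. BAP-induced chickpea pseudonodules can be pink without rhizobia, so section a random sample per plant and stain with 0.05% toluidine blue, pH 4.4. Large central cells with dark purple contents mark infection. Weigh dried roots and shoots.

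Rescue means more infected nodules (total count times infected fraction) than that mutant's solvent control.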